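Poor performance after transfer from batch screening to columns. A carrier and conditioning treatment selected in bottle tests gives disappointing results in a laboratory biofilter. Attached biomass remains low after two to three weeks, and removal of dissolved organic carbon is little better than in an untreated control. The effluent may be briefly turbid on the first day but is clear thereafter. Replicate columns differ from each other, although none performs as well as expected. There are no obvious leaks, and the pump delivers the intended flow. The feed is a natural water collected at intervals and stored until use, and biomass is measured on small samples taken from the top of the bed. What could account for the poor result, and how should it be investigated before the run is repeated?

The likeliest explanation is that the conditioning washes out under flow. In a bottle, the conditioning agent and loosely attached cells stay with the carrier, whereas a column carries them away, which would fit the early turbidity (although carrier fines look similar). Collect the first day's effluent in fractions and measure dissolved organic carbon (DOC) and cells against the control. If there is a large pulse, recirculate inoculated feed for two or three days, then increase the flow gradually.

If the conditioning is a nutrient preload, the bottles may also have picked the wrong one. They run out of nitrogen and phosphorus, favouring complete media such as LB, whereas once-through flow keeps supplying both. On activated carbon, sucrose, which stays adsorbed, can then do better. This depends on the water, so check supply (concentration × flow × time) against preloaded carbon at a molar C:N:P of 100:10:1, and compare both in small columns. Sample weekly, as the boost can peak around a week and then fade.

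Next, the feed may support little growth. Often only 10 to 20% of natural DOC is biodegradable, and storage consumes that fraction first. Compare DOC loss over one to two weeks in inoculated bottles of fresh and stored water, with and without added nitrogen and phosphorus. Collect more often and refrigerate if storage is responsible, or supplement if nutrients help. A spike of acetate at about 1 mg/L carbon is a quicker check, since good removal suggests an active but underfed biofilm.

Short contact time or channelling could explain the differences between replicates. Correct pump flow doesn't exclude either, so run a salt tracer through each column. Early breakthrough calls for wet repacking, removal of trapped air and a column diameter at least 20 to 30 times the grain size. Aim for an empty bed contact time of 15 to 30 minutes.

The measurements may also mislead. The top of an upflow bed is its leanest part, so sample the inlet, middle and outlet before dismantling, and check recovery with a second extraction. If the carrier is activated carbon, adsorption can mask biological removal, so compare oxygen consumption too.

Do the tracer and depth sampling first, while the bottles incubate, then pilot the indicated fix against a control for four to six weeks. If there is still no advantage, seed with mature filter media and rescreen treatments in small flow-through columns.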